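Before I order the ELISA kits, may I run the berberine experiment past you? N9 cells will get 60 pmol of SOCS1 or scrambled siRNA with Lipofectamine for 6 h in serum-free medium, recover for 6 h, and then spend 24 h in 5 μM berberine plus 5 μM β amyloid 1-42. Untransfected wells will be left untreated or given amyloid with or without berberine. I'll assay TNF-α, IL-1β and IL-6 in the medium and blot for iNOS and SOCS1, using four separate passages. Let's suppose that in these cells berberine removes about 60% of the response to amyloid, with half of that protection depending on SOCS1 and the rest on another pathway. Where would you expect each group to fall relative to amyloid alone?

Let's set untreated cells at 0 and amyloid alone at 100, so we are plotting the induced response. Berberine removes 60 points, of which 30 depend on SOCS1 and 30 do not. Removing SOCS1 should therefore give back about 30.

Could transfection itself produce that rebound? Microglia can sense RNA and cationic lipid, but the scrambled group gets the same lipid, RNA dose and serum-free interval. A general response would lift both transfected groups, and we would see it by comparing scrambled with untransfected berberine wells. Faking the rebound would take a sequence-specific effect worth about 30% of the amyloid response, which is possible but not what we would expect from a typical siRNA.

Is twelve hours enough for knockdown before treatment? SOCS1 protein turns over within a few hours, and silencing continues through the 24-hour exposure, so the timing is reasonable. Incomplete depletion would shrink the rebound, and our blot will show how much remains.

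We should also ask whether losing SOCS1 raises the amyloid response regardless of berberine, since it is a normal brake on cytokine signalling. That could push the knockdown group somewhat higher, although it would need another 30 points to hide the remaining protection. Amyloid-only wells with each siRNA would let us measure this.

We should expect untreated cells at 0, amyloid alone at 100, amyloid plus berberine at about 40, and the scrambled group also near 40. The SOCS1 siRNA group should be intermediate, at about 70, or roughly 60 to 65 with a good but incomplete knockdown. The three cytokines and iNOS should broadly follow that order, though their exact percentages may differ. SOCS1 should be higher with berberine than with amyloid alone, unchanged by scrambled siRNA, and low after its own siRNA.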